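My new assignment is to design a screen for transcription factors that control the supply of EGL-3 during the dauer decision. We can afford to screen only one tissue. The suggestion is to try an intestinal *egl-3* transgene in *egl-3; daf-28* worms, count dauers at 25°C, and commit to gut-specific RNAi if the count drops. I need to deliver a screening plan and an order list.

Everything depends on choosing the right tissue, and gut rescue can't choose it for me. This assay also responds to neuronal EGL-3, and partly to a muscle construct, so I could spend months screening the wrong cells. Other labs do get full, cell-restricted rescue for other phenotypes, which means checking for myself. I'll compare all three tissues, using two or three reporter-confirmed lines each against non-transgenic siblings. Then I'll try tissue-specific removal of native EGL-3, accepting that it's unproven here and vulnerable to redundancy. I'm scheduling both experiments before ordering the library.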